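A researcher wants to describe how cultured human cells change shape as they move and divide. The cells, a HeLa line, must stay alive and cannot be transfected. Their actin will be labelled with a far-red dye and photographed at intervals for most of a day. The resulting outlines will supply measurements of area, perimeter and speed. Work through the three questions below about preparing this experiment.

Question 1. Why is SiR-actin a risky choice, even at a low dose?

It binds tightly and stabilises the filaments that control shape. Aggregates and blebs can form in HeLa cells given 100 nM for six hours, while much lower doses stain poorly. Boosting uptake with verapamil can trigger blebbing within an hour. The outlines would then partly record the dye's effects.

Question 2. How should the cells be labelled?

They should receive 0.5–1 µM SiR-XActin, starting at 1 µM for dividing cells, about two hours before imaging at 37°C. This separate compound binds far more weakly and labels evenly with less disturbance. Verapamil is omitted, and the probe stays in the medium throughout because it is easily washed away.

Question 3. Would normal division times prove that the label is harmless?

No, because shape can be distorted without a delay. The researcher should run a full-length pilot, compare circularity and blebbing with solvent-only cells in transmitted light, and inspect the fluorescence for aggregates. Effects vary between cell types, and the evidence comes only from the developers.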